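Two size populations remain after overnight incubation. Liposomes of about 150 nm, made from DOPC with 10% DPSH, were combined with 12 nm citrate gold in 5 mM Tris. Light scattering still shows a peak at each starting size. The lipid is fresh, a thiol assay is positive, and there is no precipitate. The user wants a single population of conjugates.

Suspect charge repulsion. The phosphate on DPSH leaves the vesicles anionic, so even intact thiols rarely contact the anionic gold. Extra DPSH only adds negative charge.

Confirm the sign by zeta potential, then rebuild the liposomes with cationic lipid, using DOPC, DOTAP and DPSH in a 65:25:10 mass ratio. Alternatively, add 1 M HCl to the liposomes until they turn positive, possibly around pH 2. Stir the positive vesicles into fresh colloid for two hours, and remove any acid by overnight dialysis against cold Tris. Do not acidify the gold stock, which would aggregate.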